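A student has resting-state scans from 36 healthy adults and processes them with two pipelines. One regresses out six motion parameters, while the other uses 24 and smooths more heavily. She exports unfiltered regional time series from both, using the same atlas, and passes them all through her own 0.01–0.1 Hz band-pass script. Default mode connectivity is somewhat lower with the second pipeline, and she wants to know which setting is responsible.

When series arrive already labelled "filtered", the step may never have run. One then compares filtered and unfiltered variants, inspects their spectra, and measures how much of the gap survives matched filtering. Here, however, the student applied one filter to both outputs herself, so filtering is already matched.

She can proceed directly to the documented differences. She should change the motion model alone, then the smoothing alone, and recompute each subject's default mode gap in z = arctanh(r). The settings can then be ranked by how much of the gap each closes.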